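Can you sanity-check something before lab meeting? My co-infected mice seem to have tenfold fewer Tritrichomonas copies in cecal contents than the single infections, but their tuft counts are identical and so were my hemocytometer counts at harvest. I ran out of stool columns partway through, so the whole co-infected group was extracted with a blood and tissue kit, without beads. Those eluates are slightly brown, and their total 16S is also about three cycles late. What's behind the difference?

It's almost certainly the extraction. Brown eluates suggest PCR inhibitors, and skipping the beads may also have reduced lysis. A three-cycle 16S delay is about eightfold, which accounts for nearly your whole difference, and your hemocytometer counts agree that the loads are similar.

- To check for inhibition, run a few eluates from each group neat and at 1:10. The dilution should cost about 3.3 cycles, so a much smaller shift means inhibitors. An inhibitor-removal column or further dilution should fix that.
- If they dilute normally, poor DNA recovery is the likely cause, and cleanup won't help.
- Either way, the best fix is to re-extract both groups together from weighed, frozen contents using the stool kit with beads. If none remain, use the hemocytometer counts as your measure of load.

Don't rescue the numbers by normalizing to 16S, because bacteria and protists lyse differently and co-infection could change bacterial load.

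At lab meeting, show the microscopy and tuft counts, and say that the qPCR is confounded by extraction method and needs repeating.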